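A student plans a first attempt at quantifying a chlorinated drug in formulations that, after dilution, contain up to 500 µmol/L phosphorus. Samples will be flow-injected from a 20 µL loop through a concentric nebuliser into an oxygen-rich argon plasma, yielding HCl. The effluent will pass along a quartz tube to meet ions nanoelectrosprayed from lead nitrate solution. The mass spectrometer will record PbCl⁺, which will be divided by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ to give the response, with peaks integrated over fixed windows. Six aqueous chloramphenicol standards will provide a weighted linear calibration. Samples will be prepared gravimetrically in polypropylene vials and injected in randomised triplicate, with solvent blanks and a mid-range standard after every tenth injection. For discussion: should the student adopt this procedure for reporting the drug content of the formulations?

Once the plasma has destroyed the molecules, PbCl⁺ reports HCl from any source. We therefore need to ask both whether the chlorine belongs to the drug and whether it responds equally in samples and standards.

Using chloramphenicol for a different drug is reasonable if conversion is complete and we account for chlorine atoms per molecule. Solvent blanks cover steady background and reveal carryover, while the repeated standard tracks drift. Neither, however, contains the formulation matrix.

That matters because phosphorus should leave an oxygen-rich plasma largely as phosphoric acid and related species, which can bind lead ions and consume the reagent. Dividing by the summed reagent ions would compensate if PbCl⁺ fell in the same proportion. But phosphoric acid could also react with PbCl⁺ itself, displacing HCl, and there is no reason that loss must match the losses of the hydroxide, nitrite and nitrate ions. The ratio could then be biased in either direction while the aqueous checks looked perfect. We cannot tell from the stated facts whether 500 µmol/L is enough to do this.

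Now imagine a formulation containing no drug. Any sodium chloride, hydrochloric acid used for pH adjustment or chlorinated excipient could still give a peak, because flow injection separates nothing. A hydrochloride counterion would also contribute. We have not been told these are present, but nothing excludes them, and spike recovery would not reveal such an added signal.

I would have the student adopt the procedure only after two checks. First, compare calibration slopes in water and in formulation matrix at the highest phosphorus level, using standard additions if they differ. Second, establish the non-drug chlorine contribution with a matched placebo and the known salt form, separating the drug first if that contribution cannot be reliably corrected. I am sure that other chlorine would be a risk if present, and moderately concerned that phosphorus will bias the response despite normalisation.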